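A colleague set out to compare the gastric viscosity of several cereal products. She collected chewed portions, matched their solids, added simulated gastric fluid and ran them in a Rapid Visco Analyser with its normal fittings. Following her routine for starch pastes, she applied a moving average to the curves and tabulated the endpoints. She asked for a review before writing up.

Matching solids was sound, but the procedure assumes that the cup's contents were mixed. Unlike a starch paste, a chewed portion begins as one cohesive mass in watery fluid. It can ride around a smooth cup on the paddle while producing a perfectly tidy curve. The endpoints may therefore be unrepresentative, in an unknown direction.

She should repeat the work with three plastic baffles, each 1 × 1 × 50 mm, running up the inside wall 120° apart. These obstruct the mass so that the paddle can break it. The standard paddle should stay, leaving a gap near 1 mm, since cutting it down would probably let the mass slip past again.

She should also drop the moving average. Momentary spikes probably show fragments catching, and their cessation gives a rough indication of disintegration speed. The final baseline supplies the viscosity, reported as comparative because baffles change the calibrated geometry.

The design is not a proven optimum, so she should confirm free rotation, look for riding lumps and sieve the neutralised digests the same day.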